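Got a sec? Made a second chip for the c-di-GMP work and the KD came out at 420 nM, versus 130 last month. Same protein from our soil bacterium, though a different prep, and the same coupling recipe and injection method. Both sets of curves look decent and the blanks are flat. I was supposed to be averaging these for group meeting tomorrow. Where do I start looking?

Start with the c-di-GMP stock and the two chips' protein loadings, and don't average yet. Threefold is more than I'd expect from good repeats, and with both chip and prep changed, you can't yet say which number is right.

My first suspect is the surface, because the same recipe can give quite different densities with a new prep. Crowding and rebinding can then shift the fitted KD while the curves still look decent. Refit both runs identically, compare kinetic and steady-state values where possible, and check that the new series reached about 4 µM. For one site, expected Rmax is the coupled RU times 690 divided by the protein's mass in daltons. If the new chip is much denser, remake it aiming for an Rmax of 20 to 30 RU.

Next is the ligand concentration, since a degraded or misdiluted stock raises the apparent KD proportionally. Check it at 253 nm, using an extinction coefficient of about 28,600 per molar per centimetre. Use a fresh aliquot too, as absorbance won't reveal hydrolysis.

Third is the prep. Dead protein alone lowers Rmax without moving KD, but a different oligomeric state can change affinity. Compare size exclusion profiles and A260/A280, since these proteins often carry c-di-GMP through from E. coli. A ratio well above 0.6 suggests nucleotide or nucleic acid, and calls for further purification.

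The quickest test today is one fresh dilution series, roughly 10 nM to 5 µM, over both chips, provided the old one still binds. If they agree, suspect the earlier solutions. If they still differ, couple both preps at matched density on one chip to separate prep from surface. Should coupling prove erratic, switch to a biotinylated AviTag on streptavidin for uniform attachment.

For tomorrow, show both values with their curves and loadings, and call it submicromolar binding in two independent preps, with the difference under investigation.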